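Biochemists add iron to certain enzyme assays to keep the enzyme working. Yet if the product contains a fragile oxygen–oxygen bond, the supplement can leave a rearranged molecule in its place, probably because loose iron splits that bond. The enzyme gets credit for the wrong product.

Lipid analysts locate double bonds by attaching sulfur tags across them. With an acetate group alongside, the reagents mostly swap out the acetate instead, making one compound look like two. Each procedure manufactures something its user never ordered.

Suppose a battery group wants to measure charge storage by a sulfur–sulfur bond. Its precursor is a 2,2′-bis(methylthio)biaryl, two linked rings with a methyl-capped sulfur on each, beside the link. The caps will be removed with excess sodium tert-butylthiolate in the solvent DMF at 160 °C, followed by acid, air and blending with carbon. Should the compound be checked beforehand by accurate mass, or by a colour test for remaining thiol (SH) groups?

The uncapping bath, like the iron and the tagging mixture, is reactive enough to exceed its assignment. A test for leftover intermediate cannot reveal that, so the group could blame poor storage on a bond that was never there.

What happens instead has to be learned from sulfur chemistry. These conditions can eject one sulfur altogether, leaving mainly a flat, fused molecule called a dibenzothiophene. How widely this happens, and by what mechanism, is unsettled. Like the desired disulfide, it gives no thiol colour.

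Choose the mass measurement, with gentle ionization, and count sulfurs before asking how they are joined. Weighing cannot expose the enzyme's rearranged product, but it works here: the disulfide is 30.047 units lighter than the precursor, and the dibenzothiophene 62.019. For an earlier hint, check the NMR spectrum for unusually high shifts, above about 8 ppm, from the hydrogens beside the link.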